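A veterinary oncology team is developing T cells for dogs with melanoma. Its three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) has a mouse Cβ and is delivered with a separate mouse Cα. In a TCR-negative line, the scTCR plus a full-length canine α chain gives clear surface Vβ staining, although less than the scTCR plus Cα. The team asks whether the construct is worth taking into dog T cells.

The canine α had no β chain to pair with and no Cα to compete against, whereas an engineered dog T cell contains both.

**1. What experiment should decide the construct's fate?**

Almost any lone α rescues an scTCR, so the team must measure what remains under competition, which may be several times less. Express the scTCR (a) alone, (b) with Cα, (c) with α, (d) with α and full-length β, and (e) with α and Cα, with and without β. Try the parental α and several unrelated canine ones. The β should be nonparental and from another Vβ family, to avoid rebuilding the receptor or confusing the stain.

From the scTCR's Vβ fluorescence, calculate (d − a)/(b − a). Read cognate multimer in (e), where Vβ also counts correct assemblies. CD3 is uninformative once ordinary αβ pairs form.

**2. How can the team tell whether an α chain displaces the receptor's own Vα?**

An intact scTCR can bind antigen after simply borrowing a constant domain. The team should therefore disable it with a CDR3α point mutation, check that with Cα it is still expressed but no longer binds, and repeat the mixtures. If intact parental α brings binding back, its Vα has taken over. A good candidate shows little of this under competition, a low ratio, and strong unmutated binding in (e).

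**3. What remains before a decision?**

The ratio has no established threshold, and the sparse evidence behind it does not establish how canine chains behave, so replicates and primary dog T cells are essential. Compare mutant plus parental α against mutant plus Cα in those cells. Measure multimer binding and responses to both titrated peptide and naturally processed antigen, since saturating peptide magnifies the effect. If replacement persists, try a disulfide between Vα and the linker's C-terminal end before abandoning the construct. None of this proves safety in patients.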